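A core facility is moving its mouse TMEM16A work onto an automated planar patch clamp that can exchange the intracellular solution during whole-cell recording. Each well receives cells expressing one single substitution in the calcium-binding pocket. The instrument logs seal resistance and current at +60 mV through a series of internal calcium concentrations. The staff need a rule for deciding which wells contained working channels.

Each well reports I = Imax/[1 + (EC50/c)^h], where c is activator concentration, h is the Hill coefficient, and Imax scales with channel number. When EC50 greatly exceeds c, current approaches zero however many channels are present. Pocket mutations can do this even at 10 mM calcium or strontium, so a calcium-based rule would discard the most informative mutants.

It follows that the reference should be the ion whose EC50 moves least, regardless of its wildtype value. Cadmium starts near 1 mM, against 1 µM for calcium, but generally stays submillimolar to millimolar in mutants, including those with no substituted cysteine.

Make the final internal exchange 10 mM CdCl₂, 140 mM NaCl and 10 mM HEPES at pH 7.2, flushing out all chelator and any fluoride first. Count a well as positive if it develops a reversible current that untransfected cells lack. Mark wells that respond to neither ion as undetermined, and do not equate the cadmium current with Imax.

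The evidence comes from excised patches, so first try 10 µM to 10 mM cadmium on this instrument with wildtype and the most impaired mutants.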